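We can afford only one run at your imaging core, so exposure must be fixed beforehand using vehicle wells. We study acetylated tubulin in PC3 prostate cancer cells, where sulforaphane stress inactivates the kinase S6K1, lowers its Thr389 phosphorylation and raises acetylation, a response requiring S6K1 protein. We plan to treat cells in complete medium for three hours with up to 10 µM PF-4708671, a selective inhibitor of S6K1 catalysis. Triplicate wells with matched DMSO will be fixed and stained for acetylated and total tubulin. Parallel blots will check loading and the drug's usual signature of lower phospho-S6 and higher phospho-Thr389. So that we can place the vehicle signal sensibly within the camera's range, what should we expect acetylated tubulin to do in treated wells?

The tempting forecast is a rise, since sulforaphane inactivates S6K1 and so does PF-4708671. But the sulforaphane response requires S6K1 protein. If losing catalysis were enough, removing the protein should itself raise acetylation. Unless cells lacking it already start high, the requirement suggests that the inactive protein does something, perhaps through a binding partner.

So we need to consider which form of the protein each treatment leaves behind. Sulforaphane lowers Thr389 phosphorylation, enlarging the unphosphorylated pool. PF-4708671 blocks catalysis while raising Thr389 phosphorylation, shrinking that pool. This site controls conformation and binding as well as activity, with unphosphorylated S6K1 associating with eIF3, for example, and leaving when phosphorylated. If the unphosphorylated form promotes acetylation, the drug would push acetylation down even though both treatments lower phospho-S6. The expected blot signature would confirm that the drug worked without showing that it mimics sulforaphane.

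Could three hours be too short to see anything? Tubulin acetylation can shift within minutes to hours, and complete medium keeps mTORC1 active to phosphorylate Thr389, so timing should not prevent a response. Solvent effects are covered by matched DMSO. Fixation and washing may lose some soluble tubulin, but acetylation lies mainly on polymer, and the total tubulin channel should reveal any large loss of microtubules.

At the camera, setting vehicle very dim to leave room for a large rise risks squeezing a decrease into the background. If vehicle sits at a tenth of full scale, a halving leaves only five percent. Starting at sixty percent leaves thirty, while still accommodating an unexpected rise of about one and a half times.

Do we need even that much room above vehicle? On our model, a flat response would require the drug to spare the useful form of S6K1, yet rising Thr389 phosphorylation means that this form is being used up. More drug should leave less of it, which points to a graded decline.

The weak link is that a protein needed under stress might be dispensable at rest, and no argument from this design can settle that. It has been found experimentally with the compound that acetylated tubulin in PC3 cells does tend to drop as dose and exposure time increase. Support is limited to this one line, and the explanation involving unphosphorylated S6K1 is still a working model.

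We should forecast a dose-dependent fall, with fair confidence in its direction and little in its size. Let us set the brightest vehicle microtubules near eighty percent of full scale, checking that none of the three vehicle wells saturates, so that the top dose stays as far above background as we can manage.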